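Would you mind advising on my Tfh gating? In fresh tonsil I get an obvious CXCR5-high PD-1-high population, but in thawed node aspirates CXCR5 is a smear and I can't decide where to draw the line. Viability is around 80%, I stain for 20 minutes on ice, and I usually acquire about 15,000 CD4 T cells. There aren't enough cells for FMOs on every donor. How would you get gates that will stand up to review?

I'd improve the stain first, then anchor the gates to internal controls. Thawing can reduce surface CXCR5, and quiet nodes may have very few of the germinal center Tfh that make tonsil so obvious, so some continuum is expected.

- Rest thawed cells for about two hours at 37°C in complete medium. Stain CXCR5 with a titrated, bright conjugate such as PE or BV421 for 15 to 30 minutes at 37°C, then add the remaining antibodies.
- Gate live, single, CD19-negative CD3/CD4 T cells. Use each donor's naive CD4 cells as the CXCR5-negative reference and B cells as the positive.
- Run CXCR5 and PD-1 FMOs on pooled leftovers or tonsil once per batch.
- Include an aliquot of the same frozen tonsil every run to set the double-high gate, since FMOs only define positivity.

To find the cause quickly, compare one tonsil fresh and thawed, using both staining protocols. If your aspirate B cells also smear, suspect handling or staining. If they're crisp, the T cell continuum is probably real. Should separation remain poor, confirm the PD-1-high cells with BCL6, or stain future aspirates fresh.

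At 15,000 CD4 events, a 1% population gives 150 cells, but 0.1% gives only 15, so flag results below a preset minimum, such as 50. Lock the gates while blinded to group, and show the controls in a supplementary figure.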